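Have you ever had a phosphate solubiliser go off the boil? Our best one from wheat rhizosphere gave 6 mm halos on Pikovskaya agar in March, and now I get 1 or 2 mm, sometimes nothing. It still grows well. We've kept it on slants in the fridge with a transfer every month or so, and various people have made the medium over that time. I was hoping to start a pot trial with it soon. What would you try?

This is a common problem, and my best bet is that monthly transfers have selected weaker variants. Differences in the medium come next, followed by a contaminant taking over. I'd work in this order:

1. Find the oldest material available, whether a frozen stock, an early slant or a colleague's copy. Streak it and the current culture to check purity.
2. Make one batch of Pikovskaya yourself, with 10 g glucose and 5 g tricalcium phosphate per litre at about pH 7, ideally using March's phosphate lot. Swirl while pouring 20 mL plates, since thick agar and uneven phosphate change halos.
3. Spot equal inocula of the old culture, 10 to 20 current colonies and a known solubiliser. Measure halos and colonies after seven days at 28 °C.
4. Compare the results. If everything recovers, or even the control fails, suspect the medium. If only the old culture or some colonies perform, the culture has changed, so confirm the best by 16S sequencing.
5. Freeze that clone in 20% glycerol at minus 80 °C, and start each experiment from frozen stock.

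Hold the pot trial for two or three weeks, and measure soluble phosphate and pH in NBRIP broth against an uninoculated control. Small halos can hide good activity, so go ahead if it performs there. If it fails in broth too, use your next best isolate.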